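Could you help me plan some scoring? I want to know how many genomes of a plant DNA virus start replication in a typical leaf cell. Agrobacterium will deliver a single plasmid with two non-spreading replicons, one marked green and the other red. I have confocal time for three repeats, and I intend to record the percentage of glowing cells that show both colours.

Change your score sheet to three columns: green-only (G), red-only (R) and both (B). Two replicons sharing a plasmid can supply very different numbers of founders, and nobody yet knows why. The imbalance makes two-colour cells scarcer, so your percentage alone gives only a minimum. Converting it as though the colours were even can lose up to about half of the true number.

Set thresholds on single-colour controls. Four days after infiltration, score at least ten 2.4 mm² fields per group in each repeat.

For each repeat, calculate the green mean as ln(1 + B/R) and the red mean as ln(1 + B/G). Their sum is the mean founder number, and the green mean divided by that sum is the green share. This assumes independent Poisson founders and has not been validated against a known founder number.

Then calculate 4 artanh(f), with f = B/(G + R + B). If it falls short of your sum by more than the error between repeats, conclude that the even-colour figure is too low. Report the sum and the share together.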